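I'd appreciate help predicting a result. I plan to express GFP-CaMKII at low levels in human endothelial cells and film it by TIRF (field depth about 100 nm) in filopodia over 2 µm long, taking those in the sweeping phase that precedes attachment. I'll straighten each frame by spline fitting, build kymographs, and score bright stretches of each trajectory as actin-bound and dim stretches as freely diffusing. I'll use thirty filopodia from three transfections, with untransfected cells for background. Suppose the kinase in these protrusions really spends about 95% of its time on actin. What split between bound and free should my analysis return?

If brightness reported binding, you would recover about 95% bound and 5% free. However, an unattached, sweeping filopodium also moves vertically. With a 100 nm field depth, rising 100 nm cuts excitation to about 37%, and rising 200 nm cuts it to about 14%. A 2 µm protrusion needs to tilt only about three degrees to lift its tip 100 nm. Spline straightening cannot correct height, so bound molecules will dim and be scored as free.

Expect the analysis to return substantially less than 95% bound, by an amount set by the motion and your threshold. Use attached filopodia, or classify molecules by their mobility along the shaft.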